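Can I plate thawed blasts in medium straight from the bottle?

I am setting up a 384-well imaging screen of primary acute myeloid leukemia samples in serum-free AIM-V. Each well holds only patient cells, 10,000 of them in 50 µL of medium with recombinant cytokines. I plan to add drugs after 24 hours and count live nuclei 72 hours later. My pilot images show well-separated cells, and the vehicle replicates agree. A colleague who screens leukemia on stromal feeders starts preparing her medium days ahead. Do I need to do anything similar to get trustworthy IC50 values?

Best answer: No, fresh medium is fine for your assay.

Your colleague is probably guarding against feeder detachment. When primary leukemia cells are added in fresh serum-free medium to a monolayer of mesenchymal stromal cells, the layer can develop holes and pull into mixed clumps that software cannot segment. Suspending the leukemia cells in medium conditioned on stroma for three days, and adding this as one third of the final volume, appears to make that less common.

Your wells hold only patient cells, so there is no monolayer to detach. Go ahead as planned.

1. Prepare fresh AIM-V with your cytokines, using the same recipe for every sample, and warm it.
2. Thaw the cells, wash out the freezing medium, and count the viable cells.
3. Suspend them at the desired number per well divided by the dispensed volume. For 10,000 cells in 50 µL, that is 200,000 cells per mL.
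4. Dispense the suspension, mixing gently as you go so that early and late wells receive similar numbers.
5. After 24 hours, check that the cells look healthy and add the drug dilutions in minimal volume. Keep the solvent concentration equal across wells, and include replicate vehicle wells and a cell-killing control on each plate.
6. Stain and image 72 hours later, once the cells have settled. Compare a few segmentation overlays with the raw images to confirm that nuclei are counted individually.
7. Divide each live count by the mean vehicle count for that sample and plate. Fit this fraction against log concentration, and report an IC50 only when it falls within the tested range.

As with any primary sample, repeat plates on which few vehicle-treated cells survive or the replicates scatter widely. Your pilot's separate nuclei and consistent controls give you no reason to change the medium.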